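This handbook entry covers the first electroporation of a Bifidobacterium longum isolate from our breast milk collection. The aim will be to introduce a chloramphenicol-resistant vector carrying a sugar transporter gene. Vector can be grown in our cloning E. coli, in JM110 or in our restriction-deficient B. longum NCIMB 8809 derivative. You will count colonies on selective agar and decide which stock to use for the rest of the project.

The NCIMB 8809 derivative shares the isolate's species, but it was made from a different strain. Its plasmid transforms B. longum DSM 20219 worse than unmethylated DNA does. Nobody knows how widespread that penalty is, so do not assume even partial protection.

1. Use a restriction-deficient derivative of the isolate itself if one exists, because it carries the isolate's own methylation.
2. Otherwise, begin with unmethylated JM110 plasmid. It is a reasonable first try, though not proven better than ordinary E. coli plasmid.
3. Before adopting the NCIMB 8809 derivative, prepare the same vector from all three hosts. Check the preparations on a gel, since unequal or damaged DNA would distort the ranking.
4. Electroporate equal amounts in triplicate into one batch of the isolate, so that competence is constant. Add a no-DNA control to reveal background growth.
5. Adopt the clear winner, or the easiest source if they tie. If all are poor, try a small plasmid with the same replicon and marker before building a donor, because success would confirm the pulse, selection and replicon.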